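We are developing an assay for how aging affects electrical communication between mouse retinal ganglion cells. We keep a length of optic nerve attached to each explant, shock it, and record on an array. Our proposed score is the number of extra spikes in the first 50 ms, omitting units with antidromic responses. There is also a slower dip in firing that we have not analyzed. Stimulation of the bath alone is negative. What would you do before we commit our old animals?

Validate the score first, because an age difference in it might reflect excitability instead of coupling. Nerve stimulation may transiently alter a cell's intrinsic properties. Omitting antidromic units does not remove that possibility, and neither does a negative bath control.

In pilot explants, choose units firing above 1 Hz and give 100–200 shocks in darkness, 1–1.5 seconds apart. Measure the extra spikes and the dip separately against the preceding 320 ms. Repeat on the same units with gap junctions blocked by 100 µM meclofenamic acid.

If the dip goes and the extra spikes stay, the drug has acted and your score should not be used as a coupling measure. If neither changes, you have no internal evidence of blockade. The dip may be the more useful readout, particularly if a separate application of 100 µM picrotoxin and 1 µM strychnine also removes it, though it would then reflect inhibition as well as coupling.

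I expect the extra spikes to stay, but that expectation rests on limited salamander evidence. Your pilot must check it in mouse.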